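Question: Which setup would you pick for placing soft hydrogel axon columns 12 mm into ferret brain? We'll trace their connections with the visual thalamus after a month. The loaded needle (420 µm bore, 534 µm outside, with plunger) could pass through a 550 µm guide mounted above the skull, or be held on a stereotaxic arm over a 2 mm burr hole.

Best answer: Both ways, the vessel holding your graft cuts its own path. An exposed rim tends to scoop soft material inward, jamming it against the load. In rats, brain can enter a bore this size and compact the axons ahead of the plunger. I'd suspect the same in ferrets, where it could masquerade as poor connectivity.

Choose the burr hole, because you'll want a breakaway sheath, and it won't fit that guide. Use about 20 mm of polyurethane tubing (559 µm inside, 686 µm outside), with a 0.5 mm heat seal slit lengthwise three times. Cover the loaded needle, descend through opened dura, fix the needle, and pull the sheath to tear it. Then retract over the stationary plunger. As ferret brain may behave differently, test in gel and then examine a few brains immediately, where the tracts should match their preimplantation images.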